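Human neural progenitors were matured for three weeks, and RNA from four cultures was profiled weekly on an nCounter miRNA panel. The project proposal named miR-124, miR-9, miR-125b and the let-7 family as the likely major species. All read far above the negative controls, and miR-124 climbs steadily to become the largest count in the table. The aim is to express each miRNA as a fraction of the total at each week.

Start from how a count arises. If miRNA i is present in amount nᵢ and the assay registers it with efficiency eᵢ, its count above background is cᵢ = k × eᵢ × nᵢ, where k is a lane factor. Dividing by the lane's total cancels k:

Shareᵢ = eᵢnᵢ / Σ eⱼnⱼ.

With similar efficiencies, this approximates the true fraction. Now let the efficiency be zero for a species whose true share is f. The denominator shrinks to (1 − f) of its proper size, so every other share grows by 1/(1 − f). This can happen with miR-124 in neurons on the human v1 kit, and the missing term must then be estimated from qPCR ratios to miRNAs that both platforms measure well.

Here miR-124 rises with maturation and leads the table, and every other expected species is detected. No expected term has dropped out, so nothing needs replacing. Normalize to the positive controls, exclude background-level probes, and divide each count by the summed endogenous miRNA counts of its sample. Report the weekly mean and spread as shares of panel signal.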